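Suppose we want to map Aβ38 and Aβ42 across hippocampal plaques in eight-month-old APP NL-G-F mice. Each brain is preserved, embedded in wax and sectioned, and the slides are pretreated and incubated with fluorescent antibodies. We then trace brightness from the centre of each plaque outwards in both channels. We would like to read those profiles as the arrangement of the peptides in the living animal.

A profile records the original deposit, as altered by processing, wherever antibodies can reach it. It reflects life only if the peptide is both exposed and kept in place.

Exposure calls for 98% formic acid for four minutes, since citrate heating uncovers hardly any Aβ42 here. Preservation must therefore come from the fixative. Human plaques cope with paraformaldehyde and acid, but rapidly formed mouse plaques may be held too weakly. That explanation is unproven and probably incomplete, because haze also follows citrate. In practice, paraformaldehyde can leave Aβ38 spread out or undetectable while Aβ42 scarcely changes, which mimics a core with a halo.

It follows that we should change the fixative. Perfuse with PBS, then immerse immediately for a day in Bouin's or Davidson's fluid, both of which give solid plaques. Davidson's is two parts 37% formaldehyde, three of 95% ethanol, one of glacial acetic acid and three of water.

The effect is known only qualitatively, so it cannot be subtracted afterwards. Instead, fix the opposite hemisphere of a few mice in paraformaldehyde and image both identically. Their biology is shared, so consistent differences between their profiles point to preparation.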